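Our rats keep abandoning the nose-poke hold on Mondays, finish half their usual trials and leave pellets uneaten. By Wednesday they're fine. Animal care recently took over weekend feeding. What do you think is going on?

They're almost certainly getting too much food over the weekend. Uneaten pellets and recovery by Wednesday fit satiety, probably from topped-up hoppers, generous scoops or a late Sunday feed.

Weigh them Friday and Monday, check cages for leftover chow, and ask staff how much they give and when. A Monday weight jump would largely settle it. Leave preweighed, labeled daily rations, with a cage card giving the feeding time and a sign-off sheet.

If rations and timing are right, check weekend water access, since thirsty rats also refuse dry pellets, though they would have lost weight. Should it remain unclear, feed them yourself for one weekend. Meanwhile, flag the affected Mondays and Tuesdays so the broken holds aren't read as impulsivity.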